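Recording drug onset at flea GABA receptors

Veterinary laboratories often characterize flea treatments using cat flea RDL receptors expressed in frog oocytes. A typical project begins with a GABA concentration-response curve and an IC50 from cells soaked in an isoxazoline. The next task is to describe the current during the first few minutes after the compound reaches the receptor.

Slow binding does not predict that current, because an allosteric antagonist may potentiate before it inhibits. On fly RDL, lotilaner arriving with low GABA raises the first peak by roughly a third and depresses only later peaks. Evidence is narrow, so test whether flea receptors behave similarly. Using unexposed cells, establish a baseline with GABA at EC10 or below, then deliver drug and GABA together for two to five pulses. Express each pulse's peak and final current separately as percentages of the last control values. Include fipronil, which should inhibit immediately.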